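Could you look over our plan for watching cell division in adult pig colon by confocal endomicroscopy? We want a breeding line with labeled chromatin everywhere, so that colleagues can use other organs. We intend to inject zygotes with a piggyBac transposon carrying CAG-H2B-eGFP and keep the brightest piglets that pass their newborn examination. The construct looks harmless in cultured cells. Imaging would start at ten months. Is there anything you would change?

Change the construct. Strong CAG-H2B-eGFP expression can pass both your checks yet precede severe neurodegeneration at three to five months. The likely, unproven cause is excess fusion protein, which a transposon would not prevent.

Use Cas9 to place a promoterless internal ribosome entry site and H2B-eGFP cassette in the ACTB 3′ untranslated region of fetal fibroblasts, preserving actin's stop codon and polyadenylation signal. Clone from verified heterozygous colonies. Expect healthy breeders with about half the brightness, ample for conventional microscopy, and test the cells with your probe. Watch gait well past five months before expanding.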